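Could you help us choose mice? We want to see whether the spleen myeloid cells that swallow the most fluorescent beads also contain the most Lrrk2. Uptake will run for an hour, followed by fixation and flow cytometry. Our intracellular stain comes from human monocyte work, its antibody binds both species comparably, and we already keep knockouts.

Start with where that stain was calibrated. Settings that suffice for one target may leave a less responsive one uncounted. Proteasome researchers meet this when an inhibitor dose chosen on a sensitive subtype only partly blocks another, so that the inhibited subunit's share of activity reads too low.

Your hard case is the mouse. Its macrophages in culture contain roughly fivefold less LRRK2 than human macrophages, which probably explains why wild-type cells can be indistinguishable from knockouts by flow. You would be plotting bead uptake against background fluorescence, and could dismiss a real relationship. Another clone may fare no better.

Buy the BAC transgenics that overexpress wild-type mouse Lrrk2 from its own promoter, JAX 012466. Their macrophages approach human levels, and their myeloid cells give a measurable signal. Titrate your antibody on transgenic and knockout spleen, then give both genotypes beads in parallel. Within each uptake gate, subtract the knockout median from the transgenic median, and include a few nontransgenic littermates to see whether native protein registers. Overexpression may itself alter cell behaviour, so report it. If the claim must concern native levels, sort wild-type cells by uptake and immunoblot them.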